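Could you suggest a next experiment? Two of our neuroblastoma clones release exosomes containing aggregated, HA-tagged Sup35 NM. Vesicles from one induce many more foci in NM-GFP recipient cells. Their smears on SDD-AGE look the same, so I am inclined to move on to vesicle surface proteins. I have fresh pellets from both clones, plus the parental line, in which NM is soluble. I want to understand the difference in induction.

Keep assembly size on the table. SDD-AGE destroys SDS-sensitive assemblies and barely separates small oligomers, so matching smears can conceal different cargo. Cross-link the vesicles before they meet detergent.

1. Resuspend them in PBS, since Tris consumes the cross-linker. Equalize NM by immunoblot, because its share of total protein can vary severalfold.
2. Add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of intact vesicles, giving 0.005%.
3. After 15 minutes at 37°C, quench with 1 µL of 1 M Tris-HCl, pH 8.
4. Denature in SDS buffer, run a 4–12% Bis-Tris gel, wet-transfer everything including the top to PVDF, and probe for HA.
5. Compare the proportions of monomer, discrete oligomers, and larger material across independent preparations.

Treat both exosomes and lysate from the parental line identically. Its vesicles may smear even though its lysate stays monomeric, so smearing alone does not establish aggregation. Run untreated aliquots to check loading and a vesicle marker.

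Finally, count particles. Evidence linking small oligomers to better seeding is thin, and your stronger clone may simply secrete more vesicles.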